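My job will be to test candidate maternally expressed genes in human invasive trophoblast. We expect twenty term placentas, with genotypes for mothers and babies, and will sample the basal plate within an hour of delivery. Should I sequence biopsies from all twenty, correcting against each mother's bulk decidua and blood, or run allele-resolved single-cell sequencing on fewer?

A biopsy there spans two compartments, and I want to make a claim about one. Homogenising erases the border and gives my chosen compartment credit for both. Insect physiologists run into this when they grind gut wall with gut contents and count enzymes that probably never reach the meal.

My gut wall is the maternal tissue directly against the trophoblast. Subtraction should handle it if it resembles average decidua. But a thin, specialised layer would be diluted in that reference and still well represented in my biopsy. Its genes could look unenriched in decidua and blood, remain maternal in every informative family, and persuade me that they were imprinted. This is the probable explanation for some mouse candidates. I can only suspect it in human tissue, but a corrected genome-wide ratio of 50:50 wouldn't exclude it.

I'll take the single-cell route, choosing placentas with informative variants in our candidates. I'll assign cells to mother or baby by genotype, account for ambient RNA, and see whether maternal cells express each gene. Finding it in trophoblast too won't be enough. I'll call it imprinted only if reads pooled from verified fetal trophoblast favour the maternal allele across families.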